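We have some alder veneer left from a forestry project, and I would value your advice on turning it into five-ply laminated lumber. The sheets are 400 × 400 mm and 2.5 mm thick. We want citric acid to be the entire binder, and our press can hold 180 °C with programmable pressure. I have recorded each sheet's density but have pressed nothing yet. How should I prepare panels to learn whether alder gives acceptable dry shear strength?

Your most important choice is to let each treated face meet untreated wood. Covering both sides of a joint seems safer, but in poplar it can lead to severe delamination. Alder may behave differently, so use the poplar procedure as an unoptimised starting point.

1. Pick your smoothest, least dense sheets, which should take up liquid most uniformly.
2. Dissolve citric acid in an equal mass of water. Each joint needs 134 g/m² × 0.16 m², or 21.4 g of solution, equivalent to about 67 g/m² of acid.
3. Number the plies from the bottom. Spray that amount on top of plies one to four, shielding the undersides. Keep ply five away from the mist.
4. Pencil a mark on each sprayed face and give the veneers six hours in a 60 °C oven.
5. Assemble them with all grain running the same way. You should see a mark before laying down each following sheet, finishing with ply five.
6. Set the platens to 180 °C. Program 5 minutes at 1.5 MPa, 10 minutes at 3.0 MPa, 2.5 minutes at 1.5 MPa and 2.5 minutes at 0.5 MPa. The acid reacts with the wood's own polymers, which must be pressed close together.
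7. Cut the cooled panel, look for open joints and test dry shear against a 1 N/mm² minimum. Deep brown lines are expected. If a joint opens, rule out an inverted ply or stray spray before raising the dose.

The case against two coatings is only qualitative, and the culprit could be either where the acid sits or how much there is. To settle that for alder, make several panels each with 21.4 g on one face, 10.7 g on each face and 21.4 g on each face, changing nothing else. Test wet strength separately if the product will meet moisture.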